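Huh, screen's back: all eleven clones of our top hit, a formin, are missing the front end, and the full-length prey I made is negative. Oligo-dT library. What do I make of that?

My bet is a real hit that is autoinhibited at full length. In many formins, the N-terminal DID binds the C-terminal DAD and shuts the protein, so losing the front exposes the back. The missing ends alone prove little, because oligo-dT libraries favour the 3' ends of long transcripts, and your full-length prey could also just be poorly expressed or excluded from the nucleus.

I'd go in this order:

1. Map the clones' starts and check their frames. Different starts mean independent hits, and the shortest clone bounds the binding region.
2. Retransform a long and a short clone with your bait, empty bait and an unrelated bait. Proline-rich FH1 regions readily bind SH3 and WW domains, so watch for that if your bait has one.
3. Sequence the full-length prey and blot it beside a positive clone. If it's absent, the negative means nothing.
4. If it's expressed and your formin has these domains, delete the DAD or mutate the DID to release it. Restored growth supports autoinhibition. Make the same DAD deletion in a positive clone, in case that is where your bait binds.

If full length stays negative, try co-immunoprecipitation in mammalian cells, with and without the formin's activated Rho GTPase. Meanwhile, carry on mapping with the shortest strong clone.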